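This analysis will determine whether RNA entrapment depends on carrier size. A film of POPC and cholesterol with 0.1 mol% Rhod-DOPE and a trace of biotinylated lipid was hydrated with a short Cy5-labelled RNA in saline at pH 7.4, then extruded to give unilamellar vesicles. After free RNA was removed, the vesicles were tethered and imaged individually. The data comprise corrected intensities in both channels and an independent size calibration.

These vesicles are single bilayers around water and contain no ionizable or cationic lipid. Rhod-DOPE tracks volume when premixed into ionizable-lipid nanoparticles, probably because positively charged lipid carries it into the core during acidic mixing. Nothing here can do that, so the dye stays in the membrane and the usual area scaling applies.

We will calculate radius as r = r_ref × √(I/I_ref), where I is rhodamine intensity, and divide Cy5 by lumen volume to obtain relative concentration. If entrapment is uniform, average Cy5/rhodamine should roughly double when radius doubles.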